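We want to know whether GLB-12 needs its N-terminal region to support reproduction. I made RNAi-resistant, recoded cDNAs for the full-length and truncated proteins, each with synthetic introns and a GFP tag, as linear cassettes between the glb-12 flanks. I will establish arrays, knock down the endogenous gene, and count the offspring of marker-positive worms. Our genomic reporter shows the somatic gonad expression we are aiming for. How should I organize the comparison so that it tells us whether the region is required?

First make sure that both proteins will be made in the somatic gonad. Your cDNAs lack the native introns, without which the glb-12 flanks do not drive expression there, even with synthetic introns present. A failure to rescue could then look like loss of function when the protein was simply absent.

Prepare purified genomic PCR products for intron 1, for introns 2 and 3 together, and for intron 4. Inject each rescue cassette at 25 ng/µL with all three products at 2–6 ng/µL apiece and myo-2p::mCherry at 2.5 ng/µL. Use identical fragment amounts for both cassettes. Neither needs rebuilding.

How much expression this restores is not well defined, so examine gonadal GFP in ten or more animals from several lines per construct. Use your genomic reporter and fragment-free lines as references.

Then count broods under RNAi from mothers with clear, comparable gonadal expression, alongside siblings without the array. Poor rescue by the truncation supports a requirement for the region only if that protein is present and the full-length version rescues.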